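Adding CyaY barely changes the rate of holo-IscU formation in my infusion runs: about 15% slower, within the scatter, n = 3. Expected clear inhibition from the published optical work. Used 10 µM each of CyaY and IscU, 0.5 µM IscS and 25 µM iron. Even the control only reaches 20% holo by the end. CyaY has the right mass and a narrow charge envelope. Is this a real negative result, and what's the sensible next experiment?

I wouldn't call it a negative yet. With three runs and a control reaching only 20% holo, you could miss substantial inhibition, especially if something else is already holding the reaction back. CyaY's mass and envelope suggest it is intact and folded, but don't show that it binds IscS here.

These are the causes I'd consider, likeliest first:

1. If you spray from ammonium acetate, the buffer itself inhibits bacterial IscS and slows assembly. That could explain the weak control and may mask CyaY's effect, though you need the comparison below to tell. Switch to 200 mM ammonium formate, pH 8.0, which supports assembly better, although less well than Tris/NaCl.
2. The control is limited by oxygen, reductant or poorly competent IscU. Use freshly reduced protein, fresh ferrous iron and an anaerobically flushed line. Look for zinc on IscU at about +63 Da, and remove it with EDTA and desalting. An early plateau suggests depletion or cluster loss, while a steady climb may just need more time. Extra IscS builds up +32 Da sulfur adducts that obscure assembly, so aim nearer 0.2 µM.
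3. Your conditions weaken the inhibition. CyaY binding to IscS is largely electrostatic and the effect depends on iron, so high ionic strength or iron oxidation could blunt it. Try 50 to 100 mM buffer, and check the pH after all additions.
4. The readout differs. Cluster may be lost in the source, and absorbance also counts iron-sulfur species that your holo peak excludes. Lower the activation voltages and see whether the holo fraction rises.

The sensible next experiment is an anaerobic optical assay at 456 nm with your own proteins, with and without CyaY, in the published buffer, your current spray buffer and formate. Use the published concentrations, since 2 µM cluster gives only about 0.02 absorbance, and spray the volatile buffer samples afterwards, diluted to about 10 µM IscU.

The slopes without CyaY show how much each buffer slows assembly. CyaY inhibition that disappears in a spray buffer implicates that buffer. Inhibition in all three points to your infusion concentrations, handling or readout. If none shows it, check CyaY binding to IscS and whether a tag interferes.

Once the control is healthy, titrate 0, 5, 10, 25 and 50 µM CyaY in shuffled order and compare initial slopes. A flat response then, with binding confirmed, would be a credible negative under those conditions.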